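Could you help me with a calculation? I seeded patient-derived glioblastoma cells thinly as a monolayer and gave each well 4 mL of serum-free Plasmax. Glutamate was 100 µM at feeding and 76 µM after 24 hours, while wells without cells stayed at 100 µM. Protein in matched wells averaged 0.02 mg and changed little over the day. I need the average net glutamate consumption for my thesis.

A spent-medium sample gives a usable rate provided the nutrient lasts until collection. Established glioblastoma monolayers can exhaust 100 µM glutamate in about 3 hours, leaving next-day samples to reflect only supply. Reports vary, so check what remains in each culture. Yours still held 76 µM, so the ordinary calculation applies.

Multiply the 24 µM fall by 4 mL to get 96 nmol. Your cell-free wells call for no correction. Divide by 24 hours and 0.02 mg, and report an average net consumption of 200 nmol per hour per mg.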